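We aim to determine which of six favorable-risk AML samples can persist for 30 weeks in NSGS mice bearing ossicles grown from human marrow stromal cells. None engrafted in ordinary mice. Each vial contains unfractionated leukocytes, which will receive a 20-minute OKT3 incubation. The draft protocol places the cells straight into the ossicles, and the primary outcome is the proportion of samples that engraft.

Long-term engraftment data depend on T cells staying controlled, and brief OKT3 treatment that achieves this intravenously can fail inside an ossicle. Graft-versus-host disease could then remove mice before slow leukemias appear, understating our outcome.

We will therefore inject intravenously, which seeds ossicles about equally well without irradiation. Human myeloid and CD3-positive cells will be scored separately, each at a 1% threshold, with every ossicle analyzed at harvest. Because the evidence is thin and differs among laboratories, monthly CD3 staining will test whether control holds in our samples.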